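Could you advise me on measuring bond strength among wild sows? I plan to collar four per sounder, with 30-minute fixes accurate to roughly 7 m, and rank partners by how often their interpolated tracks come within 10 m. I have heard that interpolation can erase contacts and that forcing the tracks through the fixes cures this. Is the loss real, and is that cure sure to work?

Yes, the loss is real. It occurs in one wild pig population at least, where interpolation identifies more contacting pairs but about as many rates fall as rise. Some pairs lose every direct contact.

Forcing the tracks is only something to try. It has not been shown to give truer rates, and with your error so near 10 m, it would also bring back any false contacts in the fixes.

Build your rankings around a comparison instead. Keep the raw rates, predict each sow's position every minute with a continuous-time correlated random walk, and count a half-hour as positive whenever one of its minutes shows contact. Set the two rates side by side for every pair.

Take a few close partners whose rates drop and match the fixes, timestamps, distance threshold, time tolerance and daily denominator across methods. If almost every raw contact still has a predicted contact in its window, rank on the consistently scored interpolated rates. If losses remain, publish both sets of bond strengths, even if forcing makes them agree.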